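A cell biologist would naturally assume that if lipid fails to pass between cells separated by a porous insert, transfer requires contact. Yet unfiltered, cell-free medium from the donors can deliver it, possibly because the insert holds back large carriers. Whatever lies between a source and its detector can make an active source look idle.

**Exercise**

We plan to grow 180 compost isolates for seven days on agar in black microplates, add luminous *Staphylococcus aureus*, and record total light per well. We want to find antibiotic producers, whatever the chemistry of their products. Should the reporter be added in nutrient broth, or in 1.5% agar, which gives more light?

**Solution**

Here too, a negative result is trustworthy only if the released substance can reach the cells that report it. The isolate corresponds to the donor, the reporter to the recipient, and the overlay to the insert, although the trouble with agar is probably slow diffusion of hydrophobic compounds rather than sieving. Reporters can die above a potent colony yet survive in a glowing ring at the wall. Uninhibited light is at least a thousand times background, so even 1% remaining gets a real producer discarded.

Choose broth, and accept about tenfold less light. Grow the reporter to an OD600 of 0.4, adjust to 5 × 10⁷ CFU/mL, dilute 1:100 in nutrient broth, and add 100 µL per well. Incubate humidified at 30°C and read at 24 and 48 hours. Because nonproducers can dim the reporter by competition, call a hit only at or below the mean of reporter-free blanks plus four standard deviations.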